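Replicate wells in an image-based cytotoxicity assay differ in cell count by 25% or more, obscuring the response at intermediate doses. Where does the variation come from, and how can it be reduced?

Uneven seeding is the most likely source, followed by edge effects, cell loss during washing, and sampling too little of each well. To separate them, image whole wells of an untreated plate after attachment and again after your usual incubation and staining, then view the counts as heat maps.

Differences present from the start, especially along the dispensing order, point to seeding. Prepare a single-cell suspension, remix the reservoir every few columns, and dispense at least 50 to 100 µL per well in a 96-well plate. Rest the plate at room temperature for 20 to 30 minutes before incubation so that cells settle evenly.

Outer wells that diverge later indicate evaporation, so fill the perimeter with PBS and use the inner wells. Bare patches after staining indicate washing losses, which you can avoid by adding dyes or concentrated fixative directly to the medium. If whole-well counts agree but your usual fields don't, image the entire well at 4x or at least nine spread fields at 10x. Check the outlines for merged or unfocused nuclei too, and keep controls below about 80% confluence.

Aim for a coefficient of variation around 10% or less in vehicle wells. If scatter persists, normalize each well to its own pretreatment brightfield count, use four to six replicates in scattered positions, and fit the full dose-response curve.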